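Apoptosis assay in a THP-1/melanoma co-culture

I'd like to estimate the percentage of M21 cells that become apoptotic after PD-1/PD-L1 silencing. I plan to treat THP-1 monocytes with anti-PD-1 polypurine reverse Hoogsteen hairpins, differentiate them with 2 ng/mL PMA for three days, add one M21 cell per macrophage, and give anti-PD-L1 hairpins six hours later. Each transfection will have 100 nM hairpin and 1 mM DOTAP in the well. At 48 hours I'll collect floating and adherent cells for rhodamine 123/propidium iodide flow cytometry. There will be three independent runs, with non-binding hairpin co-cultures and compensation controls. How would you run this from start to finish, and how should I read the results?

The amount of lipid needs checking before anything else. DOTAP at 1 mM is about 700 µg/mL, whereas transfections usually use roughly 10 to 30 µM. A hairpin of about 50 nucleotides at 100 nM supplies only 5 µM phosphate, so you have around 200 positive charges per negative one. Nearly all the lipid will be free cationic liposomes, at a dose expected to damage membranes and mitochondria within hours, well before silencing takes effect. The THP-1 cells get this twice. Both rhodamine loss and propidium iodide uptake would report that injury, and the non-binding control would reveal it without rescuing the comparison.

The other concern is whose death you count. Macrophages start as half the cells, and neither dye distinguishes them from M21, so they could easily dominate the percentage.

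As written, I expect extensive death with both targeting and control hairpins, leaving no interpretable silencing effect. Check whether 1 mM was the stock concentration, then titrate about 5 to 20 µM on each cell type, choosing a dose that gives knockdown with near-untreated viability. Transfect THP-1, differentiate for three days, wash out the PMA and confirm that PD-1 is still reduced. Add M21 prelabelled with a violet tracking dye, transfect six hours later, and verify PD-L1 knockdown in parallel wells. Include untreated, lipid-only, single-target and M21-only wells. At 48 hours, pool floating and gently detached cells, stain with rhodamine 123 and anti-CD45, and add propidium iodide and counting beads. Gate tracker-positive, CD45-negative singlets, using CCCP to define low rhodamine. Rhodamine-low, iodide-negative cells are presumptively early apoptotic, which annexin V or caspase staining can confirm, while iodide-positive cells are late apoptotic or necrotic. Report each as the excess over the non-binding control, alongside surviving M21 counts, since engulfed cells disappear from the gate.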